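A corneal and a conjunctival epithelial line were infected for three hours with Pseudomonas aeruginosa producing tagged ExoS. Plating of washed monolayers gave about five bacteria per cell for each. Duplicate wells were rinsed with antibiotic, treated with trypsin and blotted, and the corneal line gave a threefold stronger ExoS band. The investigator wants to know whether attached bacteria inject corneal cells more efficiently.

Trypsin spares both injected effector and effector from engulfed bacteria. Roughly, then, band = aE + bI, where E and I are external and internal bacteria per cell, and a and b are their unknown yields. Plating measures only E + I, so I can differ severalfold unnoticed.

Separate the terms on matched slides. Stain bacteria before permeabilization, then afterward in another color. Those bearing only the later color are internal. If the between-line band ratio follows the ratio of I, report more cell-associated ExoS accompanying more internalization. If I is similar or negligible, greater injection remains reasonable.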